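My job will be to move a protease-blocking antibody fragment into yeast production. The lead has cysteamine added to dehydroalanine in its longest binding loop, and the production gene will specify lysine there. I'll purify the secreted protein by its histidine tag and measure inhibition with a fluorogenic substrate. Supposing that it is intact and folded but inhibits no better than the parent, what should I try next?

Before blaming the yeast, I should notice that I'd be treating products of two different syntheses as one substance. Two routes can deliver nearly the same functional group while leaving the structure around it different. If activity depends on that structure, improving the second route won't recover it.

My lead passes through a planar alpha carbon and emerges as D and L epimers. Yeast will install only L. Perhaps the D epimer inhibits better, or perhaps the reactions nudge the loop into another shape. Correct mass and normal circular dichroism would exclude neither. I could waste months on strains, or wrongly dismiss a real lead because its imitation is weak.

Lysine need not inherit a cysteamine adduct's benefit, even if it receives the same reagents. That is known for just one site in an anti-amyloid antibody, so I need to check it here. I'll put parent, fresh adduct, lysine variant and chemically treated lysine variant, all from one host, into a single dilution series. If only the adduct improves, I'll keep the yeast for making the cysteine precursor, modify that, and assay each scaled batch. For further potency, I'll try close chemical relatives of the hit, beginning with dimethylated cysteamine.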